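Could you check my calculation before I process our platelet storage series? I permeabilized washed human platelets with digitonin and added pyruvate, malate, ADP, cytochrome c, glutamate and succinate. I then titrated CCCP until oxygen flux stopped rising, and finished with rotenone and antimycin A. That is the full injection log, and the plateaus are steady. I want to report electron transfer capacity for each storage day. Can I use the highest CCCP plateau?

Yes, use the highest stable CCCP plateau, subtract the antimycin-resistant oxygen consumption, and normalize to platelet count.

That reading can fall short when the fuel mixture includes octanoylcarnitine. Added at 0.5 mM to permeabilized platelets or blood mononuclear cells during uncoupled respiration on NADH-linked substrates, it can lower flux, so later readings underestimate capacity. Fatty acid oxidation is therefore best measured in its own ADP-stimulated chamber. Your log contains no octanoylcarnitine, so you need neither a correction nor an extra run. You also titrated CCCP after the last substrate, which means the dose suits the final mixture.

For each storage day, proceed as usual.

1. Average the flux over the highest steady uncoupled interval, leaving out injection spikes.
2. Subtract the steady flux after antimycin A.
3. Divide this flux per millilitre by the number of platelets per millilitre in the chamber.

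Report the result as electron transfer capacity with pyruvate, malate, glutamate and succinate, and choose the intervals by the same rule throughout the series.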